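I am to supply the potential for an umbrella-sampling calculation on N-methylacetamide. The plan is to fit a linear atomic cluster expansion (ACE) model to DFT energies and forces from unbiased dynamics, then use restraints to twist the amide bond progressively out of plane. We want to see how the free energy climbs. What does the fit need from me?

Unbiased dynamics yields mostly near-planar frames, so my restraints will force extrapolation. Subtracting the mean training energy gives slightly better test errors, but along azobenzene's torsion it produces a false energy drop beyond the data, with every bond intact. Isolated-atom references extrapolate sensibly much further there. For an amide that benefit is unproven, so they are my starting point. I'll fix the one-body terms to isolated-atom energies computed with my training settings, fit energies and forces together without centering, and check about ten twisted geometries against DFT before sampling.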